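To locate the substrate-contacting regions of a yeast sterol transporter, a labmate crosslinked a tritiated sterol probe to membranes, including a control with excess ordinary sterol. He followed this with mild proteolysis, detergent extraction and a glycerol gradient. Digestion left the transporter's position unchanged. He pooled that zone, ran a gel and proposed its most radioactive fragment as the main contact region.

Run gels of the entire gradient, pellet included, and identify every band whose labeling excess sterol suppresses. Use sequencing or mass spectrometry, because unrelated sterol-binding proteins can accompany transporter pieces. A cleaved transporter can sediment almost normally while its most radioactive fragment remains in the upper fractions, outside his pool. Rank fragments by competable counts totaled over all fractions, adjusting for the amount loaded. Such detachment is sparsely documented, so also compare his pool with an unfractionated digest of labeled, purified transporter. Labeled bands missing from the pool would suggest it happened.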